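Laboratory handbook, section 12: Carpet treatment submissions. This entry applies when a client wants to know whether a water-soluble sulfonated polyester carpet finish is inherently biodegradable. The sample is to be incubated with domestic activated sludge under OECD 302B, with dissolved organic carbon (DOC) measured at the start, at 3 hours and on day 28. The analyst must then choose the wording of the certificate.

1. Measure oxygen uptake alongside DOC in the same sealed pressure-sensor bottles with NaOH traps. Such a polyester can pass the 3-hour adsorption check and exceed 70% DOC removal while only about a third biodegrades.
2. Leave headspace oxygen for the sample plus 1–1.3 mg per mg solids, because the sludge also respires.
3. Divide blank-corrected uptake by theoretical oxygen demand to estimate biodegradation.
4. Enter DOC loss as removal, since carbon can leave solution unoxidized.
5. Certify a biodegradation pass only when oxygen uptake reaches 60%.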